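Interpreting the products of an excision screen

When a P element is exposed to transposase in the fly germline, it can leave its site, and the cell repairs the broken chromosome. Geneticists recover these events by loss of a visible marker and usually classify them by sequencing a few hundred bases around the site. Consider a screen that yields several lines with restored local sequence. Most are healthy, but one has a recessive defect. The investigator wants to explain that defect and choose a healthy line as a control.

The telling detail is the length of the read. A few hundred clean bases establish only that the site itself is intact. An indel of a few bases can lie 1–2 kb away, and a PCR product containing it looks normal on a gel. Local testing can therefore lead an investigator to discard a useful allele or adopt a damaged control.

The remedy is to sequence the whole locus against the chromosome from which the lines arose. Begin with DNA from homozygotes, selecting nonfluorescent embryos from a GFP-balanced stock if the line is lethal. Tile overlapping amplicons over at least 2 kb on each side, continuing until the promoter and complete transcript are included. A small gene requires roughly 5 kb.

Every product must be sequenced, whatever its apparent size. Read the same interval in the parental insertion stock, the background strain and any other alleles, since the reference assembly cannot distinguish fresh damage from strain variation. Any change unique to a line is a candidate, even in non-coding DNA, and should be confirmed by a second amplification. Until then, describe the line as having an intact site, unsequenced flanks and, where relevant, an unexplained phenotype.

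Next, test complementation with a spanning deficiency, independent alleles and mutations in adjacent genes. A defect that persists over the deficiency and other alleles implicates the locus, whereas complementation of the deficiency points elsewhere. Establish the gene's identity by transgenic rescue, and assay its expression alongside that of its neighbors, remembering that normal RNA levels do not exclude a lesion. If the defect maps locally but no change appears, search farther out for regulatory mutations.

This practice rests on very few alleles. The frequency and maximum distance of such lesions are unknown, and their origin during repair is an inference. Rescue also does not prove a particular indel causal. Where a deletion already accounts for the phenotype, breakpoint sequencing and rescue usually suffice.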